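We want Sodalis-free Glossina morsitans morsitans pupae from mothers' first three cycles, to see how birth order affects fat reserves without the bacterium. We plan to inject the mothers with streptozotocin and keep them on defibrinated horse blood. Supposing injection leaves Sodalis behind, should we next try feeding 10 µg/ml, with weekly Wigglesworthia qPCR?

You would be intensifying a treatment while watching only a fellow microbe for side effects. Whatever reaches the bacteria also reaches their host, whose tissues may be the more sensitive, so that check can pass while the animal is harmed.

Here your qPCR would look reassuring as the ovaries wasted away. You would get one pupa per mother at best, and no birth orders to compare.

Streptozotocin at 2.5–20 µg/ml ends deposition after the first cycle with Wigglesworthia unchanged, probably through toxicity to the fly. Do switch to feeding, since injection removes only about half the Sodalis, but use 0.5 µg/ml in every meal from emergence, about every 48 hours. That preserves fecundity and yields cleared offspring. Count larvae per surviving female against untreated controls, keep all pupae by cycle, and screen each cohort by qPCR and microaerophilic culture.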